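A yeast biologist who sees normal protein import into peroxisomes naturally assumes that the transport machinery is sound. Yet the reusable carrier Pex7 is so plentiful that delivery can continue despite a faulty component. Making the carrier scarce exposes the fault.

Similarly, a Borrelia mutant that colonises ordinary mice poorly can equal its parent in immunodeficient mice, probably because bacterial numbers approach a ceiling. A smaller inoculum separates the strains. In both cases, generous conditions let a poor performer earn full marks.

Consider a worked case.

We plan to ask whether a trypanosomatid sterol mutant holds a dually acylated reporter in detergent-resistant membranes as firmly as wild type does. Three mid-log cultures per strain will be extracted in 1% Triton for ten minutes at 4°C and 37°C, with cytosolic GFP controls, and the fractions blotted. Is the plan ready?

Both conditions are extremes, where a response has little room to vary with the strength behind it. Cold acts like surplus carrier or a large inoculum, letting even weakly associated reporter pellet. Warmth releases even strongly associated reporter. A substantially weakened mutant could therefore be declared normal.

Add an intermediate temperature, at which weak association fails while normal association holds. Pilot around 20°C on wild type, and fix the temperature where the reporter just begins to dissolve. Then extract both strains for ten minutes in a controlled block, and compare pellet/soluble ratios across the three replicates.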